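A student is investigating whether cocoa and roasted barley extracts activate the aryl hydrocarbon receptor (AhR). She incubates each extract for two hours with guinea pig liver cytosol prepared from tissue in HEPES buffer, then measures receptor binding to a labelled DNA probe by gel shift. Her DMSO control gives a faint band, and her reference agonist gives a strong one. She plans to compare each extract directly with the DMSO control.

**Question 1. When can the liquid used for dosing conceal an AhR response?**

This happens when living cells receive their treatments in fresh culture medium. DMEM can switch on an AhR reporter to a level hundreds of times that seen in phosphate-buffered saline, even if it has been shielded from light. Fetal bovine serum lowers that level by a different amount from run to run. The control is then already stimulated, and real agonists look feeble. For brief cell exposures, the remedy is to substitute saline or pure adult human serum, bearing in mind that the choice can alter which agonist comes first.

**Question 2. Does the student need to redesign her experiment for this reason?**

She does not. Her receptor comes from tissue and is incubated in a simple buffer, so it never meets culture medium or fetal bovine serum. That source of background is absent. The faint vehicle band and strong reference band also show that she has room to detect activation. Her planned comparison is sound.

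**Question 3. How should she complete the measurement?**

1. She sets up at least three reactions each for vehicle, reference agonist and every extract dilution, keeping protein and DMSO equal.
2. She incubates them together for two hours in her existing buffer.
3. She adds nonspecific competitor DNA followed by labelled probe, and separates the complexes on a native gel.
4. She confirms the band's specificity with an extra reaction containing excess unlabelled probe.
5. She images the gel below saturation and subtracts local background from each band.
6. She calculates fold activation as the corrected sample intensity divided by the mean corrected DMSO intensity on that gel.
7. She repeats the experiment independently.

A reproducible increase shows that an extract promotes AhR binding to DNA in this preparation. It does not establish an effect in people who consume it.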